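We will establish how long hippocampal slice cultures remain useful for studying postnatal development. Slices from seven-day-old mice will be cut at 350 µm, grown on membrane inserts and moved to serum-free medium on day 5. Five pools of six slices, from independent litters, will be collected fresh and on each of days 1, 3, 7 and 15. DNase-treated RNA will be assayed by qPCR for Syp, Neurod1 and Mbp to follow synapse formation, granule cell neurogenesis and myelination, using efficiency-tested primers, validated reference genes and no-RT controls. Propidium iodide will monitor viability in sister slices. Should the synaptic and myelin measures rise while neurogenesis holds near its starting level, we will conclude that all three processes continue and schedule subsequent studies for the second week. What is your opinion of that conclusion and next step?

Three transcripts are standing in for three processes here, so I want to know whether the expected pattern could appear after one process had stopped. Technical error seems an unlikely cause. DNase treatment, no-RT controls and tested primers cover the main amplification problems, while validated reference genes limit distortion as the slices thin and glia react. Propidium iodide should reveal substantial cell death.

Syp and Mbp are indirect measures, since message does not prove that synapses or compact myelin have formed. Still, both processes normally advance at this age and can proceed in slices on membrane inserts. A sustained rise would be reasonable supporting evidence, particularly if it continued beyond the first days of recovery from cutting.

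Neurod1 troubles me more, because the argument depends on its staying level. It is strongly expressed in differentiating granule cell precursors, but expression also persists in older granule cells and occurs in pyramidal neurons. A slice from a seven-day-old mouse contains a great many such cells already. If progenitors stopped producing neurons during the first week, those existing cells could maintain much of the whole-slice signal. The qPCR would be accurate, and propidium iodide would look reassuring, because a progenitor that stops dividing or turns to making glia need not die.

That possibility seems quite plausible in this preparation. Cutting provokes inflammation and glial activation, removes the blood supply and severs inputs, all of which can disturb the dentate niche. The medium change on day 5 alters conditions again just before the proposed experimental window.

I am fairly confident that steady Neurod1 would not establish continuing neurogenesis, so the risk is scheduling studies after it has largely faded. I would make one addition before committing: pulse sister slices with EdU early and during the second week, then count dentate cells positive for both EdU and Prox1 after equal chases of about five days. Until then, I would limit the conclusion to continued synaptic and myelin gene expression.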